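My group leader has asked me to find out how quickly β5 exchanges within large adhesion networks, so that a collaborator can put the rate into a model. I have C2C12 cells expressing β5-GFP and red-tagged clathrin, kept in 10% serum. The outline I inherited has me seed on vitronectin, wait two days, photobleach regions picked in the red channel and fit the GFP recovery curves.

I should seed on fibrillar collagen I and choose my bleach regions using β5 and stonin1. A recovery rate is only useful to the model if it comes from the right structure. After two days on vitronectin I would mostly have focal adhesions and perhaps small plaques, since large networks take some ten days there. Collagen should provide them within three.

I will neutralize the collagen on ice, spread it as thinly as I can, let it set for 30 minutes at 37 °C and seed while it is wet. The evidence for its speed is only representative images, so I will first compare both coatings on days one, two and three.

Picking regions by clathrin would also mislead me, because most network area has none. I need tagged stonin1 in a third channel. Then I can outline the interconnected areas shared by β5 and stonin1, bleach their clathrin-free and clathrin-covered parts separately, and send our collaborator both rates with the fraction of area each represents.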